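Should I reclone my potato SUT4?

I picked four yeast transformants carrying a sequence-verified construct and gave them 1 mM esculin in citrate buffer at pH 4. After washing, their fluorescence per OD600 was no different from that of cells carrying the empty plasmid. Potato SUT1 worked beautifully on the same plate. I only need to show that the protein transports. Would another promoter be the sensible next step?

Readings like yours can arise when a low-affinity carrier gets a substrate dose chosen for SUT1. Most carriers sit unoccupied, so even healthy SUT4 can be indistinguishable from the empty plasmid. Before recloning, move both strains to 8 mM esculin at pH 5. Then add 20 mM sucrose during uptake, with glucose and sorbitol in separate wells. Expect sucrose to remove roughly half the uptake and the others little. Not every lab sees the same benefit, so compare 1, 2, 4 and 8 mM yourself, each against the empty plasmid.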